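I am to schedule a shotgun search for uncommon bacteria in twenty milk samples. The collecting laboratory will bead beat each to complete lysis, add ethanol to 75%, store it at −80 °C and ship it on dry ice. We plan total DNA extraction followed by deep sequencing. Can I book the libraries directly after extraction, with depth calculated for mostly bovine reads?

Decay in transit is the obvious worry, but dry ice takes care of that.

More interesting is that we are paying for depth instead of enriching a preserved specimen. That can be wasteful, since killing a cell need not expose what is inside it. Milk placed straight into 75% ethanol and frozen can still undergo selective host lysis and nuclease treatment, with scarce bacteria remaining detectable. For such milk I would start with HostZERO.

Selection, however, requires something to shield the bacterial DNA while the cow's is destroyed. These samples will be fully lysed before the ethanol goes in. Both kinds of DNA will lie in the same mixture, and a nuclease would digest them alike.

Total extraction is therefore right. I'll book the libraries to follow it directly, and budget for over 95% host reads.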